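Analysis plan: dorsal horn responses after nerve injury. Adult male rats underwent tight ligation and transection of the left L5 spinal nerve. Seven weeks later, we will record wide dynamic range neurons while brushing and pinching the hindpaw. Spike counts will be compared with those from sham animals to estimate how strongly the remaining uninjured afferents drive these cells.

Attribution to spared afferents will require interrupting L5, because its axons can bypass a tight ligature, conduct from the sciatic nerve by two weeks and reach the paw by three to four. We will inspect the knot's ventral side microscopically for regrowth, which starts out translucent. After baseline recordings, we will cut the stump and all regrowth at the original injury site, then record again. Finally, we will confirm that sciatic stimulation no longer activates L5 dorsal root filaments. Only responses surviving the cut will count as spared, although cutting may itself alter dorsal horn excitability.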